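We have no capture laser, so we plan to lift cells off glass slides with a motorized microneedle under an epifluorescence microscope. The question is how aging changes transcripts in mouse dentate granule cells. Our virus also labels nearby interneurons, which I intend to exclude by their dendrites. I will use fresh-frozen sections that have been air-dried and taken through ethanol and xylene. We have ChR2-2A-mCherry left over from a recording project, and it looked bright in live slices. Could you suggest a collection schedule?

Change the vector before scheduling anything. The 2A leaves mCherry soluble, and it will vanish as sections thaw and dry, apparently through ruptured membranes. That happens before either a needle or a laser reaches the tissue. Directly fused ChR2-YFP ties the fluorophore to a multipass protein and keeps dendrites visible.

First, titrate the new virus to label around a tenth of cells. Retention has only been described qualitatively, so confirm it on unfixed slides with your optics. Use the same construct at both ages, since the channel might influence expression.

On collection days, dry 10–12 µm sections for five minutes. Immediately before picking, use 75%, 95% and 100% ethanol for 30 seconds apiece and xylene for a minute. Pick promptly at 40×, lyse within the hour, and pool 100–300 somata for amplification. Check your needle's selectivity using cell-type markers and reporter mRNA in separately picked neighbors.

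For projects needing only cell bodies, try existing tdTomato or EGFP first, with tissue embedded fresh and sections left frozen until swift dehydration.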